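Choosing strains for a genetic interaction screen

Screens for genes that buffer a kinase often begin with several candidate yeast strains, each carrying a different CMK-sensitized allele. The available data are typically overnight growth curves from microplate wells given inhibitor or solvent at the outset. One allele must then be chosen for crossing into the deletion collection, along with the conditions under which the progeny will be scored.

Overnight curves can eliminate a good allele, because cells in liquid may begin escaping inhibition within one division cycle. Agar can sustain the effect for days. Spot serial dilutions of each candidate and its parent on 10 µM CMK and DMSO plates. After two to three days, choose a strain that is healthy on solvent and selectively impaired by CMK, and screen on agar too. For liquid follow-up, assay substrate phosphorylation at 15 minutes or replenish CMK every 20–30 minutes. Experience varies between laboratories, so pilot both formats before crossing.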